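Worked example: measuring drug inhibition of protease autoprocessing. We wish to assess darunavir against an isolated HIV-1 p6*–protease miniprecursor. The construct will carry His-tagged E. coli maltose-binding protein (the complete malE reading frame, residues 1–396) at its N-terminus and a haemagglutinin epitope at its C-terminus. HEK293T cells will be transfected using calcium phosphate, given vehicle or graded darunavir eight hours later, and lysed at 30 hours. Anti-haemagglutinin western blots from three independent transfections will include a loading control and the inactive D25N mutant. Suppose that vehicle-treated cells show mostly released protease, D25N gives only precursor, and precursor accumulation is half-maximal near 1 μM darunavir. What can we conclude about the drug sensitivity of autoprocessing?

Let's draw the construct from its N-terminus. We have MBP residues 1–396, but mature MBP is only 370 residues long. The first 26 are the signal peptide that exports it to the bacterial periplasm. We have therefore attached a hydrophobic targeting sequence along with our supposedly neutral tag, and bacterial signal peptides can be recognized in mammalian cells.

Could that matter enough? Autoprocessing requires precursor dimerization, so it depends on folding and local concentration. Sending the fusion to membranes or into the endoplasmic reticulum could change both, along with drug access and the survival of released protease, which normally degrades itself. A His tag ahead of the signal might weaken targeting, but we can't assume it abolishes it. Since every molecule is made with this sequence, it could affect most of what we measure.

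Now let's see what the controls tell us. D25N shows that cleavage needs the viral active site, which argues against a host protease releasing the product. It says nothing about where cleavage happens, and removal of a roughly 3 kDa signal peptide would be easy to miss on this large precursor. The loading control can't reveal altered product stability either. We could get a clean dose response from a mistargeted protein.

So we can conclude that darunavir inhibits autoprocessing of this particular signal-bearing fusion, with a midpoint near 1 μM in the medium. We can't assign that value to the p6*–protease miniprecursor itself, or treat the abundance of released protease as typical. Whether the midpoint shifts, and in which direction, needs a test. We should rebuild with MBP residues 27–396 and titrate both versions together, ideally beside a construct with only a small tag, quantifying precursor and product separately and checking location by fractionation or immunofluorescence.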